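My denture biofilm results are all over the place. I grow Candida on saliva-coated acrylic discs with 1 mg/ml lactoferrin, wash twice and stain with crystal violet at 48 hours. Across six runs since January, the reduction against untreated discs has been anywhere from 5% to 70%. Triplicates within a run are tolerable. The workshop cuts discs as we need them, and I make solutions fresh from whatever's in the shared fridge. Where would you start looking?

I'd start with the shared fridge. Tolerable triplicates with scattered runs point to something that changes between batches, and lactoferrin products and lots differ in iron saturation, purity and degradation. Reserve one lot, make a single stock and freeze it in single-use aliquots. Keep your own medium too, since its iron content affects inhibition.

Next come the discs, because roughness and residual monomer affect attachment and growth. Get one large batch, finish them with the same paper, say 600 grit, and soak them in water for at least 48 hours. Saliva is third, so pool, clarify, filter and freeze enough for the study.

Before repeating anything, plot the raw untreated readings for all six runs. Steady controls with variable treated values implicate the lactoferrin, while wandering controls suggest discs, saliva or inoculum. Then cross two lactoferrin containers with two disc batches in one run, using one saliva pool and a counted inoculum, and see which the effect follows.

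Move discs to a fresh plate before staining to exclude growth on the wells, and subtract coated, cell-free blanks with and without lactoferrin. If the scatter persists, check with colony counts and a 24 hour reading, as mature biofilm can slough during washing.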